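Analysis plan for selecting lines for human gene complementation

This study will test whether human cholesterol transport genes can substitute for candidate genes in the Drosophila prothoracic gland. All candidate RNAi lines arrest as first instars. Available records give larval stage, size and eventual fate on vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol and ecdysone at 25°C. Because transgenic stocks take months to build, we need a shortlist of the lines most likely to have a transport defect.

Selection will depend on how far development proceeds. Exceeding vehicle at the second instar will not qualify a line, since early sterols can give most larvae that molt despite broadly reduced synthesis. We will express each precursor's day 5 third-instar gain over vehicle as a proportion of ecdysone's gain, deferring lines that respond poorly to ecdysone. Lines will be shortlisted when cholesterol matches ecdysone within replicate variation and supports complete development. Those showing a discrete jump at a later compound will be provisionally assigned to that interval, and those improving incrementally to pathway-wide impairment.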